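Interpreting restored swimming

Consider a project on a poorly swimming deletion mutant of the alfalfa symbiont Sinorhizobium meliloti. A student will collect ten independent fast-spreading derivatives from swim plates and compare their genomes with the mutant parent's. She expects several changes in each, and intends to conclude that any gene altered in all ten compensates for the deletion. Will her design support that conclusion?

Not alone, since recurrence may reflect adaptation to the plates. In Listeria monocytogenes EGD-e in soft agar, fliM mutates in both rsbX-deletion escapers and wild-type edge isolates, whereas the probable suppressors are dispersed through the SigB pathway. To check this risk in Sinorhizobium, she should sequence several independent, identically selected wild-type isolates. She should then group her derivatives' changes by pathway, demoting but retaining genes hit in both backgrounds. Finally, she should rebuild candidate and shared alleles, singly and combined, in the unselected mutant, and credit whichever restores swimming before fresh mutants arise.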